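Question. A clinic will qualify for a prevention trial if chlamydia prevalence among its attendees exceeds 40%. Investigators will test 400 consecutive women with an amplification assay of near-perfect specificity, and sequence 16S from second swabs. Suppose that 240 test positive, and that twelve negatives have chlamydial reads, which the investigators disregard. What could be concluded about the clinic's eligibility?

Model answer. A negative test is being trusted over a second specimen in a heavily infected population. Even a sensitive assay misses some cases, probably when little material reaches the tube, and high prevalence concentrates those cases among the negatives. Most of the twelve could therefore be infected. If they were to serve as uninfected controls, they would need qPCR on separate specimens and reclassification if confirmed.

The decision here, however, depends only on whether prevalence exceeds 40%, and finding missed infections can only raise the estimate. The diagnostic alone gives 60%, with a 95% confidence interval of about 55–65%. Counting all twelve would give 63%. The clinic qualifies either way, so the investigators should report the diagnostic positivity and proceed, with no further testing needed to establish eligibility.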